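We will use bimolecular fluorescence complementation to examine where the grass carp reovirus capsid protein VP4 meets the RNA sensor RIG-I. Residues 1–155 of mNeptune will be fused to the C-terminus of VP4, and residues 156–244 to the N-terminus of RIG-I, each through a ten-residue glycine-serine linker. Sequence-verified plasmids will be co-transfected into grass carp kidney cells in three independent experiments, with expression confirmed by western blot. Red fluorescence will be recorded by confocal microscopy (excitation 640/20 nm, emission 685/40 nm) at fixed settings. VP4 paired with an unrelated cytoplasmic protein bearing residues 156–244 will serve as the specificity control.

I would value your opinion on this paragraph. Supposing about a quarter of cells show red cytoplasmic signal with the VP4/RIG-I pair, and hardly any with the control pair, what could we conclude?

I'll follow the red signal from the plasmids onward. A cell must receive both and express both fusions, so a quarter of cells glowing is reasonable for transient transfection. Unpaired fragments stay dark, as do complexes that have not yet matured, so that fraction isn't a measure of binding strength.

Next the fragments must meet. Could they assemble simply because both are abundant? They can, but to explain this result, chance assembly would have to be far more frequent with RIG-I than with a control carrying the same fragment in the same compartment. A scarce or degraded control could cause that difference, but the western should reveal it. With comparable expression, the nearly dark control argues well against this explanation.

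Once assembled, mNeptune is effectively locked together, and its chromophore takes time to mature. The complex could therefore move before I see it, or collect in aggregates. That matters if I want to assign puncta to an organelle. To overturn a cytoplasmic reading, though, the proteins would have to meet elsewhere, such as the nucleus, and then leave almost completely. That seems unlikely for a cytoplasmic sensor and a capsid protein from a virus that replicates in the cytoplasm.

Finally, the light has to reach the detector. The excitation band lies on the red side of mNeptune's peak near 600 nm, and the emission filter collects the tail beyond its peak near 650 nm. Much of the possible signal is lost, but equally for both pairs, so this could hide weak positives without creating the difference.

I think the design is sound. Given comparable control expression, I would conclude that tagged VP4 and RIG-I associate specifically, or come into close proximity, in the cytoplasm of these cells. The result would not distinguish direct binding from a protein or RNA bridge, identify the precise site of first contact, or show that RIG-I signalling is affected during infection.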